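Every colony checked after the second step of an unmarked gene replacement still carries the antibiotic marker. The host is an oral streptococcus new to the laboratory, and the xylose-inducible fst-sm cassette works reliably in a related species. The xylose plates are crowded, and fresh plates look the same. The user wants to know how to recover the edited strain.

Suspect absent selection, which picking more colonies cannot practically overcome. Cassettes that match in one species can differ a thousandfold in another. For example, XylR(A7S) works in S. mutans but essentially fails in S. gordonii, where XylR(A7T) works. Strain coverage is thin, so test yours.

Sequence the repressor and the toxin gene with its control region. Insert variants, including A7T, at your locus, and divide CFU/mL without xylose by CFU/mL with xylose. Keep one that reaches 1,000 and grows normally uninduced. If all fail, test another locus to distinguish site from host effects.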